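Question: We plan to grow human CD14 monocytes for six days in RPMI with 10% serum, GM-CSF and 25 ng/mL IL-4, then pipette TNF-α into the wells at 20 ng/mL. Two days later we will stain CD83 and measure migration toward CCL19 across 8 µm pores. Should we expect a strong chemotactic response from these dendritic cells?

Best answer: Your cells will receive their second instruction while still bathed in the first. Whenever a culture passes through stages, a signal that establishes one state may resist the move to the next, because cells go on responding to it after you have finished needing it.

Here the earlier signal is IL-4, and it is known to oppose maturation driven by TNF-α alone. Expect some migration, but possibly little more than half of what the cells could manage, with two- to threefold less surface CCR7, the receptor for CCL19. They will also stimulate T cells less well. Those sizes rest on limited evidence and vary by donor. Your stain could falsely reassure you, since IL-4 favors cells that carry CD83 without CCR7.

Wash the IL-4 out before maturation. On day six, collect all the cells, including the floating ones, spin them down, and wash two or three times in a large volume of cytokine-free RPMI. Be thorough, because even 1 ng/mL lowers CCR7. Then culture for 48 hours in fresh RPMI with 10% serum, using 1000 U/mL GM-CSF and 20 ng/mL TNF-α as the only cytokines.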